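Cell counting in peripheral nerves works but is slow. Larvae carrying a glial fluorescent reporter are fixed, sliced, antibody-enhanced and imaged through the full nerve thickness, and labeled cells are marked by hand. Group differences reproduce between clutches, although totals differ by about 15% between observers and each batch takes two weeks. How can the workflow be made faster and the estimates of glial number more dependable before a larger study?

I'd switch from counting every cell to systematic random sampling with the optical fractionator, counting nuclei within reporter-positive cells. Sampling cuts the workload, and nuclei are much easier to agree on than overlapping glial processes.

- Add DAPI and define the nerve segment by fixed anatomical landmarks.
- From a random start, stain and image perhaps every third to fifth section, aiming for 100 to 200 counted nuclei per animal. If the nerve holds only about that many, count them all.
- Count each nucleus only when it first comes into focus within the counting depth, leaving guard zones at the cut surfaces. Measure the mounted thickness and divide your count by the fractions sampled.
- Agree on written rules and a brightness threshold, blind the files, and double-score 10 to 20%. Give each observer an equal share of every group.

Test this first by subsampling your fully counted stacks. Overlaying two observers' marks will also show whether they disagree over dim cells or touching ones.

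If the nerves are thin and accessible, cleared whole mounts may save more time by eliminating sectioning. If marking is the bottleneck and nuclei are well separated, try Cellpose or StarDist, validated against consensus counts from each group.

Spend the time saved on more animals and clutches, which usually improves precision more than extra counting per larva.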